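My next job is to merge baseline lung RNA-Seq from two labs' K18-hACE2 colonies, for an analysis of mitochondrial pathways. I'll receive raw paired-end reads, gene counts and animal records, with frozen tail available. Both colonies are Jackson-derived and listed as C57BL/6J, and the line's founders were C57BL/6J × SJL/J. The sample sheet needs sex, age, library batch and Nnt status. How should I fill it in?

Three of those columns were recorded for each sample. The fourth I'd be deducing from a name shared by the whole line. But descendants of a cross can keep alleles from either side, and separate colonies can keep different ones while their records stay identical.

C57BL/6J would give me "deleted" all the way down. Yet intact Nnt does occur in K18-hACE2, probably from the original cross. I could mislabel one lab's entire cohort and bury a genetic difference in the batch term. So I need a call for every mouse, however tidy its records.

Could the count table supply it? No, because the deleted allele is still transcribed, and the reference genome is itself C57BL/6J. I'll take exons 2 and 9 from a full-length transcript, confirm that my exon 9 falls inside the deletion, and use BBDuk to count read pairs with exact 31-base matches.

Both exons well supported means a carrier, and few reads for both means unknown. Ample exon 2 alone means homozygous deletion, provided that its count, multiplied by the exon 9 to exon 2 ratio in comparable carriers and then halved, is comfortably above five. Tail PCR will settle zygosity and doubtful calls. Then I'll tabulate genotype against lab, fitting it as a covariate if it varies independently and reporting confounding if it doesn't.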